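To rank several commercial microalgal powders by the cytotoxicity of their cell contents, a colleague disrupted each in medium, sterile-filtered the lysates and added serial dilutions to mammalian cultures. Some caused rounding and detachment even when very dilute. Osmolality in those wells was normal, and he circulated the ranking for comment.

Wash every powder before disrupting it, then redo the ranking. Suspend gently at 10% w/v in isotonic medium, pellet at low speed, repeat, and homogenise in fresh medium at the original volume. Much of the damage may come from washable material, which passes through filters and can matter even at normal osmolality. Removing it can shift tolerated doses by orders of magnitude, and unequally between powders. Growth-medium salts are a possible but unconfirmed cause, so test the saved washes alongside washed and unwashed extracts, and check that protein and pigment stayed with the biomass.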